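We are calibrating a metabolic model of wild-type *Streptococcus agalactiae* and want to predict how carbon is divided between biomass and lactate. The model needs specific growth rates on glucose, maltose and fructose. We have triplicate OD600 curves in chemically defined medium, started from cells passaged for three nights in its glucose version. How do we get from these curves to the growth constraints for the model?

An OD curve arises from all the cells in a well, whatever their genotype. If a fraction f grows at rate m and the remainder at rate w, then

OD(t) = OD(0)[(1 − f)exp(wt) + f exp(mt)].

The slope of ln OD is therefore w + p(m − w), where p is the current mutant fraction. The odds p/(1 − p) multiply by exp[(m − w)t], including during preculture.

Defined medium can enrich mutants of the fatty acid synthesis repressor FabT to a fifth or more within one to three overnights. Your slopes may thus exceed w, biasing the predicted fluxes. Keeping p small means minimizing growth in that medium, so remeasure before calibrating.

1. Grow three colonies separately overnight in Todd Hewitt, where this selection has not been seen, and subculture there to OD600 0.4.
2. Wash twice in sugar-free defined medium and inoculate at 0.05, including a no-sugar control.
3. Skip one or two doublings and fit the linear stretch of ln OD.
4. Sequence *fabT* from whole inocula and endpoints, and use rates from cultures with wild-type traces. Sanger reads can miss variants below 15–20%.

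The evidence covers one strain and recipe, and effects on sugar comparisons are unmeasured, so check every sugar.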